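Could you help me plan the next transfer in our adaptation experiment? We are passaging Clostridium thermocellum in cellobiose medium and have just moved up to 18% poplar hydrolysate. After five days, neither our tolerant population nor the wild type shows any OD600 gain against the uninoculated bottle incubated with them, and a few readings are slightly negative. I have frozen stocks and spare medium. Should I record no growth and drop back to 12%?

First repeat the 18% cultures, blanking every sample with its own supernatant. From inoculation onward, read against water, centrifuge, and promptly reread the clear liquid at identical dilution and path length. Growth means that whole-culture OD minus supernatant OD rises beyond replicate noise.

Both wild-type and tolerant cells can lighten poplar hydrolysate enough to give negative readings, and your uninoculated bottle misses that change. Fading could be cancelling modest growth. Its size is uncertain, so confirm flat results with washed-pellet protein. Keep your current bottles, and record their growth as unresolved.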